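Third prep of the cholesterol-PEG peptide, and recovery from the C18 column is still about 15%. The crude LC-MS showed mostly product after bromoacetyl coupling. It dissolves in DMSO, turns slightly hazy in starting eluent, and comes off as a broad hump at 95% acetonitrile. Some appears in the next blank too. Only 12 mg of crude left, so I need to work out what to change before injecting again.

Your conjugate is most likely sticking to the C18, given the late hump and carryover. The haze suggests that some also precipitates on loading. I'd change three things:

- Switch to a 300 Å C4 column, or C8 if that's what you have, to reduce retention. Run it at 50 to 60 °C if its rating allows.
- Make solvent B 1:1 isopropanol/acetonitrile, with 0.1% TFA in both eluents. Try 40 to 100% B over 30 minutes, then hold for five column volumes. Lower the flow if pressure climbs.
- Dilute the DMSO stock only into a mixture that stays clear. Test a few microlitres in 40, 50 and 60% B, and start at the lowest that works.

Scout with about 0.2 mg on an analytical column, then run a blank. If you get a sharp peak, little carryover and no product in the solvent front, purify the rest in two or three portions, keeping every fraction.

If you only have C18, use the same heat and isopropanol. If recovery stays poor, try a C4 extraction cartridge with stepwise isopropanol elution.

Before any of this, wash the old column with 90% isopropanol and collect the wash for LC-MS. Some of your missing product may still be recoverable.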